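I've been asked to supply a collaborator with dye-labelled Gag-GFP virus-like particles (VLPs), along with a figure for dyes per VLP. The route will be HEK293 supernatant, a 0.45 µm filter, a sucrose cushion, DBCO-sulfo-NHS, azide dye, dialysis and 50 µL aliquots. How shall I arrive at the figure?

Neither the cleanup nor the chemistry singles out my target, and an unselective total credits the target with its neighbours' signal. Whole-cell voltage imaging goes wrong that way, by counting sensor inside the cell as if it were on the surface.

My neighbours will be extracellular vesicles, so dividing dye by particles could have me shipping mostly dark VLPs described as bright. Common parentage is no protection: the vesicles can be a minority and still take nearly all the label.

I'll get the vesicle fraction, f, from GFP and scatter counts, and mean dyes per particle, M, after subtracting a no-DBCO control. Mock-transfection vesicles, matched for culture history, concentration and reaction, will give dyes per vesicle, E. I'll quote (M − fE)/(1 − f) with its error, and check by two-colour imaging before anything ships.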